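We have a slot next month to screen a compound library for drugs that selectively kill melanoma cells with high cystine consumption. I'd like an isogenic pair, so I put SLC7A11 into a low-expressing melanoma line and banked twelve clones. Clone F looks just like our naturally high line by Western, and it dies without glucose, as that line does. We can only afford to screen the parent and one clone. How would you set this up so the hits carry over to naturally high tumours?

Measure cystine uptake before committing to clone F. Protein from a transgene tends to give less transport than the same amount of endogenous SLC7A11, probably because it must win SLC3A2 from other transporters to reach the membrane. F could be functionally moderate, in which case your screen might miss the vulnerabilities you want. Glucose withdrawal offers little reassurance, as both moderate and high importers become sensitive.

First, test F, the clones with heavier bands, the parent and the natural line in a single [14C]cystine run. Use healthy, untreated cultures and a linear incubation, with separate erastin wells for specificity.

Next, remove background, normalise to cell number and divide by the parent. High lines sit around tenfold, but your own reference sets the target. Advance the closest clone, accepting that its Western will probably look too strong.

Finally, confirm that it shares the reference's peroxide response, run the screen, and retest hits in the natural line.

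The mismatch is documented in only a handful of tagged lines, so keep F if its uptake does match.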